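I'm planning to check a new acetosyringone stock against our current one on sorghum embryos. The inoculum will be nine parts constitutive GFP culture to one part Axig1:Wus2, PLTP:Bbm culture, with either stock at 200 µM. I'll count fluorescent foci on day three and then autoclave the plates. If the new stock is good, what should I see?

Your mixture puts a weak source of a regeneration signal in different cells from most of the reporter. That matters when those cells must form plants on a neighbour's supply. Axig1:Wus2 can then give no trait-bearing shoots, probably because it makes too little WUS.

The same shortage may well exist on your plates, but you stop on day three. Early fluorescence reports delivery and needs no regeneration, and both treatments share the same morphogene culture.

Go ahead with that inoculum. Split embryos from each panicle between the two stocks, use replicate plates, and count foci per embryo at the same exposure. A good new stock should give counts similar to the old one.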